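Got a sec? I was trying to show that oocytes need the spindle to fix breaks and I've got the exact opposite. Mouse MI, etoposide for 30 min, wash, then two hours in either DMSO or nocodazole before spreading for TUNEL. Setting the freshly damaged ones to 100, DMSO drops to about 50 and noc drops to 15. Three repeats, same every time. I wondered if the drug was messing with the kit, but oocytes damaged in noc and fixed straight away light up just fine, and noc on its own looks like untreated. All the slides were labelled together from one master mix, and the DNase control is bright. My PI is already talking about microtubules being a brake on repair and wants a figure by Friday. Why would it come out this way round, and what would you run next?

My best bet is that the breaks are still there but harder to label. Damaged bivalents recovering without microtubules become disorganised, which probably keeps TdT out. That takes both damage and recovery in noc, so your noc-only and immediately fixed controls miss it, and the DNase slide only shows that the mix works. Faster repair is unlikely, since microtubules help bring the CIP2A-MDC1-TOPBP1 repair complex from the poles to the chromosomes.

Two other possibilities follow. Broken fragments may be lost during spreading or fall outside your mask, which would show as less total DAPI or stray labelled pieces. Or there really are fewer breaks, perhaps because spindle tension turns reversible topoisomerase II complexes into lasting ones. Even that wouldn't be a brake on repair.

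I'd run these in order:

1. Check your existing images today for the fraction of cruciform bivalents, DAPI area and fragments, and remeasure as integrated TUNEL over integrated DAPI. Distrust TUNEL comparisons between groups whose structure differs.
2. Run alkaline and neutral comets (neutral for double-strand claims) on undamaged, freshly damaged and recovered oocytes, with and without noc, about 30 each, with sibling TUNEL. This is the deciding experiment, because lysis removes chromatin packing. Include proteinase K to release trapped topoisomerase. For each assay and repeat, calculate (recovered - undamaged)/(freshly damaged - undamaged). Tails as long as DMSO or longer mean TUNEL is under-reporting, while shorter tails support a real reduction.
3. Stain recovered spreads for SMC3 and SMC4 to look for disrupted axes, and measure the chromosome-to-pole ratio of phosphorylated MDC1 in intact oocytes, expecting noc to blunt its rise. Add a taxol arm, which should preserve structure better.
4. Wash noc out for 30 to 60 minutes after recovery. Returning signal would suggest the breaks were hidden, although restored tension could also create some. No return proves nothing.

If comets agree with TUNEL, repeat with irradiation and with monastrol, which reduces tension but keeps microtubules. If you can't get comets going, count fragments with a centromere stain.

For Friday, label the figure as TUNEL signal, show the DAPI alongside, and say the drop probably reflects reduced labelling. Your original idea may well be right, but TUNEL alone can't show either faster or slower repair here.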